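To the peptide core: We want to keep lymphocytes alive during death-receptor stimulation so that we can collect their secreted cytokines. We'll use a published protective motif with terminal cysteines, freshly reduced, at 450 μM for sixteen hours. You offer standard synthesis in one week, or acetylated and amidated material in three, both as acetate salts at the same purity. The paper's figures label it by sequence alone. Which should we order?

Residual trifluoroacetate is the common concern at this concentration, but both products come as acetate salts. The real difficulty is that you are borrowing an activity from a label that fits two different compounds. Shorthand tends to drop small modifications, and an effect belongs to the whole molecule tested, including the parts left out of its name.

A bare sequence in a figure often stands for a capped peptide, whereas our standard synthesis leaves both ends free. With terminal cysteines, that can reverse the outcome: the capped form can protect lymphocytes while the free form severely damages them. The evidence on this toxicity is thin, and peroxide formation is only a plausible explanation, but expect it at 450 μM until shown otherwise. Your supernatants would then come from dying cells, and you might attribute leaked proteins or lost secretion to receptor signaling.

Please take the three-week option, with any control peptides capped too. Check the termini in the paper's methods, and confirm that our certificate reads Ac- and -NH2 rather than H- and -OH. Before collecting samples, give cells the peptide alone at about 10 to 600 μM for sixteen hours, in your collection medium and at your working density. Use only a dose that leaves viability at roughly 90% of untreated cells or better.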